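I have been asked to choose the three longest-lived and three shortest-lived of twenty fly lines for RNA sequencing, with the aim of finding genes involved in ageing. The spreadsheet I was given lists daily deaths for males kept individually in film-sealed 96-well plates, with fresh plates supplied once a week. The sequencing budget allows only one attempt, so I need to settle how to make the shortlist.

Ordinarily I would rank median lifespans, but that could select for tolerance of wet wells. Condensation, more than dried food, seems to kill flies under film, and some lines are more vulnerable. Before choosing, I will repeat the assay in 96-well plates changed every 2–3 days for every line, which helps sensitive strains survive. Enlarging the wells would not help and might hurt ageing flies. The cause is not settled, so I will watch for wet carcasses and distrust any short-lived line that catches up under the new schedule.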